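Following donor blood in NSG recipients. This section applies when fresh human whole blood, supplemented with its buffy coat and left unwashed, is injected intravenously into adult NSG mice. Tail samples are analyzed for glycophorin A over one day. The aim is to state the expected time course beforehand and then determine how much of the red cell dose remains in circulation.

1. Predict values above 100% over 2–4 hours if normalizing to 5 minutes, and few cells by 24 hours. Sequestration has already lowered that baseline, so only the apparent return is visible.
2. Sample a pilot densely from 1 minute. Supporting evidence is slim, and the rebound varies.
3. Inject roughly one billion cells in 200 µl into mice of similar weight, because clearance depends on dose.
4. Include about 20 µl of washed, verifiably fluorescent mouse red cells in that dose, and measure the human-to-tracer ratio beforehand. No bleed can be assumed to represent the full dose.
5. Collect the baseline at a set time, preferably 2–3 minutes, because frequencies change quickly.
6. Divide each blood ratio by the injected ratio to obtain recovery. Present raw and normalized frequencies too, remembering that normalization alone can inflate survival about twofold.
7. Confirm that the tracer is steady, which argues against sampling error.
8. Verify half-lives against the observed 50% crossing, since fits can mislead.
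9. Substitute leukoreduced cells for quality comparisons, because rebound masks clearance.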